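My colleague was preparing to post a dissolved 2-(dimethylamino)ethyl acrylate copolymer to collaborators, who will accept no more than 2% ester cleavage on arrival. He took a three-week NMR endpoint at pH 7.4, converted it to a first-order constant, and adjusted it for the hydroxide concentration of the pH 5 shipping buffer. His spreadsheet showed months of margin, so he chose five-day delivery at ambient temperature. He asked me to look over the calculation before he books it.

A three-week endpoint blends a quick opening phase with a long, slower one, so his constant understates early cleavage. The pH adjustment does more damage still. It assumes 250-fold protection, when this polymer gains only around sevenfold at the outset and twentyfold thereafter.

I would not approve five days. Taking a provisional initial constant of 0.016 per day at pH 5 and 22 °C, the conservative limit is −ln(0.98)/0.016, or about 30 hours. He should measure the first-day and subsequent rates separately by NMR, in the shipping buffer at the warmest expected temperature, before promising longer.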